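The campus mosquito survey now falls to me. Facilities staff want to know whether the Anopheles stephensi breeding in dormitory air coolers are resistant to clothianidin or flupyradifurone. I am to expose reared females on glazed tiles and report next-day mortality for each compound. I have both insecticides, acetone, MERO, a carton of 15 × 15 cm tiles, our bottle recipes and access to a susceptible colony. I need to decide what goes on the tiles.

Above all, I need a separate tile dose-response curve for each compound, made with the susceptible colony at 2000 ppm MERO. Scaling our bottle recipes by area would be quicker, but both insecticides with MERO are less potent against this species on tiles. I could end up telling facilities that ordinary susceptible mosquitoes are resistant.

The MERO level has to be fixed before I dilute anything. Moving from the bottle's 800 ppm to 2000 ppm shrinks clothianidin's shortfall from over a hundredfold to something like tenfold. For flupyradifurone, 2000 ppm is my starting level too. Since that is beyond the WHO sublethal range of 200–1500 ppm, my controls will be MERO alone, acetone alone and no coating.

I will pipette 1125 µl of acetone-based solution onto each tile, spread it evenly and wait 60 minutes. At that volume, the deposit in mg/m² is 50 times the concentration in mg/ml. Both series will cover several orders of magnitude up to 500 mg/m². Flupyradifurone will probably need more to kill everything, so I will prepare some higher doses of it.

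Each dose and control takes 30 colony females in three groups of 10, all non-blood-fed and 2–3 days old. They get 30 minutes on the tile and 10% dextrose after 4 hours, and I count the dead at 24 hours.

Control mortality over 20% means I discard the run. From 5% to 20%, I use Abbott's correction, which is 100 × (test % − control %)/(100 − control %). Then I fit each curve and estimate its LC99.9.

Twice the LC99.9 is the first dose to try. I will label it provisional, because a formal discriminating dose takes multi-centre validation. So I will book the colony females first, then test the dormitory mosquitoes at those two doses with 2000 ppm MERO and report mortality below 98% as suspected resistance.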